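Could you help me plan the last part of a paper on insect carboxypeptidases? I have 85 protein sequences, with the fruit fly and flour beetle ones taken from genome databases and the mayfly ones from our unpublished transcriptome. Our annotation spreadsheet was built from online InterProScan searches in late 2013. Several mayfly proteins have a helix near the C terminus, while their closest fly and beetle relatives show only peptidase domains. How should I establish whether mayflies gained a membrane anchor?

First establish that the fly and beetle proteins were actually tested for helices. The web service of that period could omit transmembrane predictions for exact UniProt matches while reporting domains normally. The likely cause was stored results that excluded licensed predictors. Your unpublished sequences would have escaped this, which could create the entire apparent gain.

1. Mark the old negatives "undetermined" wherever the sequence might match UniProt. Proteins from genome databases often do. Distrust missing signal peptides too.

2. Run TMHMM and SignalP directly on all 85 original sequences. This is the step that matters most. You can keep the existing domain assignments.

3. If InterProScan is your only option, disable precalculated lookup and make sure the predictors are installed. Where lookup cannot be disabled, change one residue in a working copy, because a new header will not trigger recalculation. Choose a conservative substitution away from the ends, hydrophobic segments and catalytic motifs. Record it, and use the original everywhere else.

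4. Submit a known membrane protein from UniProt both as deposited and with one substitution. If only the edited copy shows helices, your setup needs the workaround. This control matters because the evidence is limited and other versions may behave differently.

5. Compare both ends of each protein with homologs and transcripts. A gene model that stops early can lose a real anchor.

6. Consider where each helix lies. One at the N terminus may be a signal peptide, whereas one beyond the catalytic domain at the C terminus supports anchoring.

Score a protein as "predicted soluble" only if it is complete and the new prediction finds no anchor. Then map the revised states onto your tree, leaving unresolved cases as missing data. If the mayfly difference survives, use outgroups to judge whether it is a gain or a loss elsewhere.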